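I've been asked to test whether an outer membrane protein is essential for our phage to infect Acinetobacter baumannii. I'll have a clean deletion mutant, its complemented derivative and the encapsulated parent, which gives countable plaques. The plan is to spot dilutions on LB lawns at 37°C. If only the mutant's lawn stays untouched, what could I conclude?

I'd be arguing that a process had stopped because one of its consequences had vanished. That fails whenever the consequence has requirements of its own. A nuclease can cut efficiently near a fission yeast chromosome end and kill almost nothing, because the cells replace the end.

For me, replication is the cut and plaque formation is the killing. Complementation would show that the protein matters for plaquing, but I could wrongly call it essential for infection. A. baumannii strains with blank lawns can still support phage in broth. The cause is unproven, so I can't predict whether this mutant will.

Before writing "resistant", I'll grow the mutant in triplicate with 10^4 PFU/ml for three days, transferring 1:100 daily. The parent, phage alone and bacteria alone will be controls. A normal growth curve wouldn't exclude replication, so I'll titre filtrates on the parent. Carryover should end near 1 PFU/ml. I'll record "no infection detected" only if phage disappears from the mutant cultures while flourishing in the parent's.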